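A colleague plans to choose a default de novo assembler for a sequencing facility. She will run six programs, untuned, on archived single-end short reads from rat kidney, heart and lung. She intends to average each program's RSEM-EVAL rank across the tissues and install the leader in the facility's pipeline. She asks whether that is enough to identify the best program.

Taking one score's leader is customary, but it lets the score largely decide the outcome. In model animals and plants, RSEM-EVAL prefers complete assemblies, even badly duplicated ones, and TransRate prefers lean assemblies, even fragmented ones, giving nearly opposite average rankings. Since labs report differing results, she should check with both, adding paired-end libraries because TransRate's score needs read pairs. Within each comparison, reads and minimum contig length must match. Where the rankings clash, she should measure full-length gene recovery and redundancy separately and choose the program on those.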